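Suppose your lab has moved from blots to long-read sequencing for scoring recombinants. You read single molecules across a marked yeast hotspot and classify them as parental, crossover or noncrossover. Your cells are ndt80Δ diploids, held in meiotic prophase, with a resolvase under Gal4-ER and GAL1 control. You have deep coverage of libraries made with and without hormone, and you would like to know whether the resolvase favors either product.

Stop new double-strand breaks before you turn on the enzyme, and wait until background products stop accumulating. That matters more than any amount of coverage.

Why? These cells have stopped progressing through meiosis, but they are still starting recombination. Your untreated cells keep turning young intermediates into noncrossovers. In the treated cells, the resolvase probably gets to some of those intermediates first. Subtract one library from the other and you charge the enzyme for noncrossovers that its culture never made. An evenhanded enzyme can come out looking like a crossover specialist, with every read called correctly.

So put REC104-FRB into your strain, together with RPL13A-FKBP12, fpr1Δ and tor1-1. Now rapamycin will pull a protein required for breakage out of the nucleus. Leave Sgs1 alone, since you need it to build normal crossover-designated junctions efficiently.

Start sporulation and follow Zip1. At around seven hours, when 80–85% of cells have complete synapsis, give half the culture 1 µg/mL rapamycin and half vehicle. Wait about an hour, having confirmed beforehand that this is long enough. Take your starting samples, divide each culture again, and add 4 µM β-estradiol or vehicle. Keep sampling until hour twelve.

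Look at the controls first. With neither drug, noncrossovers should climb. With just rapamycin, both products and junctions should be flat. If they are not, check the depletion and wait longer. You still need gels for the junctions, so crosslink some DNA with psoralen and confirm in two dimensions that they are mainly interhomolog double junctions, which disappear upon induction. Include a strain that induces Cdc5, to show that you can detect real crossover bias.

Now take the culture that received both drugs, and express each product as a percentage of informative reads. Divide the rise in crossovers since induction by the rise in noncrossovers. About one means unbiased, and well above one means crossover-biased. Do not interpret small differences at a single locus, and remember that you have measured what the enzyme does to stored junctions, which may differ from its job in normal meiosis.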